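Anyone storing a water-sensitive ester might expect a move from pH 7 to pH 5 to buy a hundredfold longer life. Polymers of dimethylaminoethyl acrylate gain only about tenfold. The textbook scaling describes simple molecules, and probably misses the environment among the chain's amino groups.

Judging bacterial numbers by cloudiness can fail too. Experience with broth suggests that few cells live beyond a swimming colony's visible rim, yet with Bradyrhizobium that clear agar can be densely populated. Haze and cells swimming ahead are possible reasons. Both estimates quietly retain the properties of the system they were learned in.

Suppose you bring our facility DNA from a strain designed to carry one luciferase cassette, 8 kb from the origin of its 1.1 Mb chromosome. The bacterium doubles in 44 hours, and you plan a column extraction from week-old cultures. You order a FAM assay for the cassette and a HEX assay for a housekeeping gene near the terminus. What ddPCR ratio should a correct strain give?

Answering "almost exactly 1" requires a replication speed, and the handy values belong to other species. Such stand-ins drag a forecast toward their own behaviour. As the ester rule promises too little breakdown, and broth too few cells, fast forks promise too little unfinished replication. Origin DNA would then be more plentiful than forecast, and a correct strain could be blamed for retaining plasmid.

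The size of the effect has to come from measurement. Allow for roughly 1.3–1.7, despite the long doubling time, and even in week-old cultures. Slow replication is the likely explanation, though the evidence is limited.

For a usable count, order the HEX assay for a single-copy gene within 10 kb of the cassette, outside the homology arms and absent from your vector. Provisionally expect 1.0–1.2. Send replicate wild-type extracts from the same growth stage too. We will measure the native insertion site against that neighbour for your baseline, and the neighbour against the terminus for your positional bias.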